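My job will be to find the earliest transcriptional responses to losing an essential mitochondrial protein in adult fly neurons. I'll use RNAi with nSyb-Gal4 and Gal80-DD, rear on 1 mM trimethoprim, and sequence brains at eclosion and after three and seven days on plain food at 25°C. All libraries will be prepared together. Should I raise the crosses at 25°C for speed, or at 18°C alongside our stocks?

Library batch effects are the obvious worry, but preparing everything together deals with those.

I'm less sure of my time zero, which is defined by a repressor being present. Turning something down rarely turns it off, and biology can respond strongly to what's left. I remember that stationary Haloferax microbes form spots of a self-assembling fluorescent protein even without inducer, probably because a tiny leak suffices.

My equivalent would be larval RNAi provoking stress responses before the first sample. I'd miss the earliest changes and label late consequences as early ones.

Trimethoprim-stabilized Gal80-DD holds nSyb-Gal4 back only partially at 25°C, so I'll choose 18°C, keep the 1 mM drug, and change both food and temperature at eclosion. Some leak may survive even that, and reporters and eclosion counts could hide it. Before paying for sequencing, I'll compare day-1 climbing with identically reared control-RNAi flies, and inspect neuronal mitochondria in larvae and new adults for the defect that this knockdown causes.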